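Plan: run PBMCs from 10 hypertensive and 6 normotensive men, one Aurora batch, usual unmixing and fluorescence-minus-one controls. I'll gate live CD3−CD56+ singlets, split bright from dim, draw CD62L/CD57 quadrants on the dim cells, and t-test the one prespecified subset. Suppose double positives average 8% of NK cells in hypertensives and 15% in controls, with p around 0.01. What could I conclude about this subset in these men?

Let's imagine that the 8% versus 15% turned out to be wrong even though the unmixing and FMOs looked fine, and work backwards. The last step is the quadrant. An FMO shows us where background ends, but it can't tell us whether the line cuts sensibly through a continuum of positive cells. Misplacing it could move everyone's percentage, but to create this gap, nearly half of the controls' double positives would have to sit close to the line, with the patients' cells systematically just below it. With one batch, common gates and reasonably resolved markers, that is unlikely. We can see for ourselves by nudging the lines and the bright/dim boundary.

One step further back is the sample, which the staining controls can't vouch for. CD62L is shed during processing delays and after thawing, so a cell that has lost it looks like a true negative. Could that halve the subset? It could if, say, the patients' blood waited overnight while the controls' was processed immediately. However, nothing here suggests such a split, and shared handling would lower both groups. The processing records, together with CD62L on the bright NK cells and T cells already in our files, would expose a loss that large.

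Finally, we reach the men themselves. Age and cytomegalovirus history influence CD57 and CD62L, and could be unbalanced among sixteen people. That would affect why the groups differ, but the measured difference would still be real.

So we can conclude that, in these men, CD56-dim CD62L+CD57+ cells make up a smaller share of circulating NK cells in the hypertensive group, by about seven percentage points, or nearly half. The subset was prespecified, so the p value stands, and it implies a rough 95% interval of 2 to 12 points. We should report this as an association in relative frequency, since we haven't measured absolute numbers or shown that hypertension caused it.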